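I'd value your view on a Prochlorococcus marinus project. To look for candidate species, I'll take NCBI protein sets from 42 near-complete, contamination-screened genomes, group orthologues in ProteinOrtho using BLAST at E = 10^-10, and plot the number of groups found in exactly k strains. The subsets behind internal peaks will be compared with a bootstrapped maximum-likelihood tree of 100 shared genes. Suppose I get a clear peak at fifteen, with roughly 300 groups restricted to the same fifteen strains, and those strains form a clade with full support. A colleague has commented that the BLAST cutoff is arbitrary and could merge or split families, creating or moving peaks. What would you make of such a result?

I'd take those fifteen strains as a well-supported candidate species, and I don't think my point about the cutoff undermines that.

What would the threshold have to do to invent your peak? It would need to break roughly 300 families at exactly the same boundary. Haphazard splits and mergers would scatter across different strain sets. Splitting could follow a clade if its proteins had diverged far enough, but an ordinary-length protein passes 10^-10 easily even at 40% identity, and most Prochlorococcus orthologues are more alike than that. The borderline cases will mostly be short or fast-evolving proteins, so a different cutoff should change the peak's height somewhat while leaving it at fifteen.

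Then there's the tree. It uses substitutions in shared genes, which hardly depend on marginal BLAST hits, and it picks out the same strains. With near-complete, screened genomes, that agreement points to a real lineage with its own gene repertoire. I'd propose it as a candidate and look at what those 300 groups do.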